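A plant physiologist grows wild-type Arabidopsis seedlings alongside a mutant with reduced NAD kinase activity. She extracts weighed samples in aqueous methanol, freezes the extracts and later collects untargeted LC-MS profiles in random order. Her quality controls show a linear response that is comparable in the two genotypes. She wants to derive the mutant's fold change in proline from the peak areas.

The analyte is proline, which survives ordinary extraction and freezing. Write peak area per tissue mass as A = c × s × k, where c is content, s is the surviving fraction and k is instrument response. Dividing mutant by wild type gives

A₁/A₀ = (c₁/c₀)(s₁/s₀)(k₁/k₀).

For labile NADP+ and NADPH, unequal survival could outweigh the true change and invert it, requiring fresh samples and a protective, targeted assay. Here stability makes s₁/s₀ approximately one, and her controls establish the same for k₁/k₀. She can report A₁/A₀, using group means, with a confidence interval.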